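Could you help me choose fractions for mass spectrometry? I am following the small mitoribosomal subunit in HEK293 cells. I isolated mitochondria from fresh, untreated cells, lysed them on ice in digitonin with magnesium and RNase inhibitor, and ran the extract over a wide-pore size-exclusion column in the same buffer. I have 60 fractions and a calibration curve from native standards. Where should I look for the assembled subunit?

Look in the early fractions, around a megadalton, and include the earlier ones where whole mitoribosomes would run.

Assembled size can be a poor guide when cells are fixed with formaldehyde and then extracted in SDS. Only covalently joined subunits stay together in that detergent, and matrix complexes may acquire too few links. Your sample stayed in cold digitonin with magnesium, which preserves the particle's own protein and RNA contacts, so the usual prediction applies.

1. Use your native calibration to locate the expected peak, allowing a few fractions on either side for particle shape.
2. Check that this region is resolved from the void.
3. Blot across the run for two small-subunit proteins and one large-subunit protein to distinguish free small subunits from whole ribosomes.
4. Submit the peak and its flanking fractions, along with a few late fractions if unassembled proteins interest you.

Small-subunit proteins that rise and fall together at the expected size can be read as the assembled particle.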